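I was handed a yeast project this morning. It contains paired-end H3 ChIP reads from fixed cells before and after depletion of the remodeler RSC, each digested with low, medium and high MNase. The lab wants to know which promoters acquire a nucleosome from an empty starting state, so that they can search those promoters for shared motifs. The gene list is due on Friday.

Normally I would subtract mononucleosome tracks, but that would mistake stabilization for new arrival. A fragile nucleosome is already cut short at low MNase, so its promoter starts out looking empty, even with all sizes included.

I will take fragments under 140 bp and normalize them to their own total in each library. Promoters with a low-dose peak before depletion that fades at higher doses already had a particle, so I will separate them before searching for motifs. The remainder are only provisionally empty, because sparse short reads can hide peaks.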